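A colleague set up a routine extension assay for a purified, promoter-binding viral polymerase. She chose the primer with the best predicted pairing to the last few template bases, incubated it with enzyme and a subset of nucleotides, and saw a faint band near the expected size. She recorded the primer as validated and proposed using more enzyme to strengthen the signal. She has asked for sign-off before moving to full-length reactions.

A band made in a partial mix shows only that the primer works in that mix. When a polymerase fixes its template end in place, a primer pairing past the base at the incoming nucleotide site (+1) can extend weakly, yet stop altogether once that base's matching NTP is supplied. Predicted pairing strength misses this, so sign-off should wait.

She should locate +1 in a pre-initiation structure, check whether the next base is sequestered, and end her primer opposite +1. Failing a structure, she should compare otherwise identical primers with two and three matches. Each needs testing without the +1-matching NTP where the template allows, then with it, then with all four. A disappearing band calls for less overlap before more enzyme.

The probable cause is competition from the NTP, which can occur even when a no-primer control shows nothing. A dinucleotide complementary to the first two template bases, with labelled NTP, will check that the protein works.

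Evidence for this effect is limited, and some polymerases accept either ending, so her primer may yet pass.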